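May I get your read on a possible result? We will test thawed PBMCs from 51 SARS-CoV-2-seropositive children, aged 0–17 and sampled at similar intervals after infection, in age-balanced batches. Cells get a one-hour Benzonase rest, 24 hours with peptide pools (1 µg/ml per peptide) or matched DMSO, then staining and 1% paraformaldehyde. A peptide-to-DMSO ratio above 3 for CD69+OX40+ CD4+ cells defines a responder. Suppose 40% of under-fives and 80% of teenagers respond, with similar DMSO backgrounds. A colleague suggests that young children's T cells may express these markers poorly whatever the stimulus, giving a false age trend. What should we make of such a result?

I first ask what dividing by DMSO actually cancels. It accounts for background activation, but not for a cell's ability to respond, so similar backgrounds alone don't answer your colleague. Still, CD69 and OX40 are readily induced by receptor stimulation even on naive and newborn T cells. Early-life differences are more pronounced for cytokines such as interferon gamma, which this readout doesn't require. Halving the responder rate would take a substantial induction defect persisting through 24 hours of stimulation, and I find that unlikely. An anti-CD3/CD28 well on spare cells could check for it directly.

What else differs? Under-fives have proportionally more naive CD4 cells, and their memory fraction may be roughly half that of teenagers. That could move a fair number below a fixed threshold. Teenagers may also have more cross-reactive memory from seasonal coronaviruses. Both, though, would explain a real difference in the frequency of reactive cells, without implying that the markers miss them. Batch and time since infection are already balanced.

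I would therefore take the result as evidence that young children have lower circulating frequencies of SARS-CoV-2-reactive cells within their CD4 pool, with the size of the gap imprecise in subgroups of 51 children. I would show background-subtracted frequencies against age, also within memory cells if the panel allows. I wouldn't infer that nonresponders lack memory, have fewer specific cells per millilitre of blood or are less protected.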